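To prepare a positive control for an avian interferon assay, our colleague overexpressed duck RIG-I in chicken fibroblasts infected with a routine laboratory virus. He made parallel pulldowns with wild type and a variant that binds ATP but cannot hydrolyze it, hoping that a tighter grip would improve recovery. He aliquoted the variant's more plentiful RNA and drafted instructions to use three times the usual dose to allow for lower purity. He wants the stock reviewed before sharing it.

Hold the aliquots until their potency is measured, because even the larger dose may do almost nothing. A sensor that cannot release incorrect partners can fill up with abundant cellular RNA and miss its real ligand. This is the likely reason that hydrolysis-deficient human RIG-I recovers essentially inactive RNA from infected cells. Whether the duck protein behaves likewise needs its own test, but unchanged viral capture is an unsafe basis for dosing.

Titrate the wild-type RNA in responsive reporter cells and test the variant at a matching mass. Define the baseline with infected-cell pulldowns of an unrelated protein and an RNA-binding mutant. After baseline subtraction, calculate A as the equivalent wild-type mass divided by the variant mass transfected. Calculate Y as the variant's RNA yield per recovered protein relative to wild type.

Simple impurity gives A × Y near one. A much lower value points to missing ligand, and a baseline reading supplies only an upper limit. Check for weaker infection in the inputs and for inhibition in mixed preparations. Meanwhile, validate the wild-type RNA as the shared control.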